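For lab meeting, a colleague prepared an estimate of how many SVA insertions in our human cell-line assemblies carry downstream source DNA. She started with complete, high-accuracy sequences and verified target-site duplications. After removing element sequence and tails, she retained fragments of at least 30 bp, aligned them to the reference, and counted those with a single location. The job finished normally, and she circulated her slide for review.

Reopen both sets of rejected fragments before presenting this estimate, because it is probably low. Fragments of around 9 bp can be real transductions, frequently the parent's own target-site duplication. Align their insertions to similar SVAs with flanks included, accepting matches that begin with the duplication right after the parental tail. Check unrelated flanks for chance agreement.

For fragments with multiple locations, seek the origin after discounting probable sibling copies, recognizable by an adjoining poly(A) tail or duplications enclosing both fragment and SVA. The revised slide should show short calls separately.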